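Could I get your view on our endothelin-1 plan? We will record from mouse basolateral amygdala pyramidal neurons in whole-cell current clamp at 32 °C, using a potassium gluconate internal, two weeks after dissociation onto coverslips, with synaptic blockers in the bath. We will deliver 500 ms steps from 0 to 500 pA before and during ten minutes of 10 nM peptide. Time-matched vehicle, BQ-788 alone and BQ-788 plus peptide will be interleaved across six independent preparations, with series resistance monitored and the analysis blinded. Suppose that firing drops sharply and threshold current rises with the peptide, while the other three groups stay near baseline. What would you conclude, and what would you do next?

That pattern would be good evidence that endothelin-1 lowers excitability through ETB receptors. Rundown or washout through the pipette should affect the time-matched vehicle group too, and drifting access would show in your series resistance. An independent action of BQ-788 is covered by the antagonist-alone group, while interleaving and blinding make a preparation effect or scoring bias unlikely, provided the change appears across your six cultures.

The risk lies in concluding that the receptors are on the neuron you patched. Dissociated amygdala cultures usually contain plenty of astrocytes by two weeks, and you mention nothing that removes them. Astrocytes express ETB strongly and respond to nanomolar endothelin. Ten minutes is ample for them to release ATP, which becomes adenosine, or other mediators that could open neuronal potassium channels. The usual synaptic blockers leave that route intact, and bath BQ-788 blocks the receptor on both cell types. All four groups would therefore look the same whether the action was direct or relayed. I can't say which is more likely, and neither receptor staining nor a fall in input resistance would settle it. Blocking adenosine receptors would test only one possible messenger.

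I would conclude that endothelin-1 suppresses pyramidal neuron firing in these cultures through ETB, with the responding cell still unidentified. Next, knock down Ednrb only in neurons, using a synapsin-driven, microRNA-based hairpin with a fluorescent reporter, and repeat the recordings against a scrambled construct in sister cultures. Confirm by in situ hybridisation that the transcript is depleted in labelled neurons and retained in astrocytes. Losing the response would place the necessary receptor on neurons, whereas an intact response despite good knockdown would point to a glial relay.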